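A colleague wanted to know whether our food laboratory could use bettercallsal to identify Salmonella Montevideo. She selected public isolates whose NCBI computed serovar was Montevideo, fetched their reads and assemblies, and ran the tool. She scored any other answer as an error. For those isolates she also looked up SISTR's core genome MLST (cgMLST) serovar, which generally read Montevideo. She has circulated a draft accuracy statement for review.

The draft needs a local SeqSero2 run on every isolate before any answer is scored as wrong. NCBI uses that program, but its stored calls may not match ours. A discrepancy of a few percent, mostly toward one serovar, can make up most of another tool's apparent errors. Its cause is unknown and its size is poorly established across serovars, so she must measure it for Montevideo.

The cgMLST label offers little reassurance. It reports the nearest reference, so a relative with a different flagellin could still be called Montevideo. Seven-gene MLST could miss that difference too.

I recommend this revision.

1. Tabulate the stored call, local SeqSero2, bettercallsal, and SISTR's antigen, cgMLST and overall calls in six columns for all isolates.
2. Compute agreement for every pair of columns as matching calls divided by isolates compared. Break conflicts down by alternative serovar and antigen, counting incomplete formulas apart.
3. Put aside probable mixtures, flagged by several bettercallsal serovars and SISTR quality warnings. SeqSero2 can join O and H antigens from different strains.
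4. Obtain references for each alternative, ideally confirmed in a laboratory.
5. Place disputed isolates, undisputed isolates and references in a tree of fliC or fljB for H conflicts, or rfb for O conflicts.
6. Cluster the actual cgMLST allele profiles, then cluster pangenome gene content independently.
7. Relabel or exclude groups where local calls, antigen tree and clustering all reject Montevideo, whatever the cgMLST label says.
8. Mark groups unresolved if only genome similarity favours renaming. They could reflect a separate lineage or a mislabelled reference, and divergence alone does not warrant exclusion.

She should calculate results with and without unresolved groups and seek antisera confirmation for representatives. The statement should say concordance, since bettercallsal takes its reference names from the same database, and note that Montevideo isolates filed under other names were never sampled.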